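A light extract of rhamnolipid, a bacterial surfactant, seems to mean a poor producer. Yet at the wrong pH, much of the product never reaches the extracting solvent, probably because a protein layer between the liquids traps it.

Likewise, low heart attack mortality in inpatient records seems to mean better care. Yet a country that bills emergency department deaths as outpatient visits has simply omitted them. In both cases, a sorting step sends part of the target somewhere unexpected.

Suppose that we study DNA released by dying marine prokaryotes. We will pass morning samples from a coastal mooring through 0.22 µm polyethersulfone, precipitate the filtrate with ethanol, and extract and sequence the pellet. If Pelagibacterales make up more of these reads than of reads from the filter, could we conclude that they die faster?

This plan also lets a separation define a category, so misplaced material will pass for biology.

| Part | Extraction | Hospitals | Seawater |
|---|---|---|---|
| Sorter | Solvent | Billing | Membrane |
| Misplaced | Trapped product | Early deaths | Small cells |
| False reading | Low output | Better care | Faster death |

Here we analyse the fraction that receives the strays, so released DNA reads high.

The conclusion doesn't follow. About a tenth of coastal prokaryotes pass these filters, 9-15% for polyethersulfone. They are smaller than average and enriched in Pelagibacterales, so intact cells alone could give this result. Count cells in the filtrate, including dim ones. Collect them on 0.1 µm and sequence them separately, then recount the remaining liquid before calling its DNA extracellular.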